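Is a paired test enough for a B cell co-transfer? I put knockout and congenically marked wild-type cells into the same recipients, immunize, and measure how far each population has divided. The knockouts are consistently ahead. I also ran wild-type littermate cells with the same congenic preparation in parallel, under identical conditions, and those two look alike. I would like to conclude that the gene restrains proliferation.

Pairing establishes who is ahead, but the knockouts might lead by depriving their partners of help. Subtracting the control gap cannot distinguish that from faster division. Fortunately, you have the right mice. Plot highly divided fractions for knockouts (M), their partners (Rm), littermates (W) and their partners (Rw). Estimate M − W and Rm − Rw with confidence intervals across mice, blocking by experiment. The first is the knockouts' change under competition. Call the partners stable only if the second interval excludes a meaningful share of the gap. How commonly partners shift remains unknown.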